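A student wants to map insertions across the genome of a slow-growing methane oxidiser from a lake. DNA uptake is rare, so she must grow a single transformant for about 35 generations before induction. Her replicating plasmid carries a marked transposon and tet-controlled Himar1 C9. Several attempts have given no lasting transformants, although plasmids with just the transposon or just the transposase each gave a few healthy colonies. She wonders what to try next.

The telling detail is that the host tolerates each component alone but fails with both together.

**1. Why is more electroporation unlikely to be enough?**

The pattern suggests transposition before induction, although it does not prove it. Leaked enzyme can destroy the donor by excision or kill cells by inserting into essential genes. If a fraction p is lost per generation, relative yield after g generations is (1 − p)^g. A hypothetical 15% loss over 35 generations leaves about 0.3% of the normal yield, and every new transformant faces the same burden.

**2. What should she build?**

She needs the most active enzyme that the host can carry throughout production. C9 (Q131R plus E137K) comes first where brief expansion on a temperature-sensitive plasmid suffices. Since it fails here, she should use E137K alone, with both an inducible promoter and a theophylline riboswitch to keep background low. In E. coli, E137K has roughly 20 times wild-type activity, against 50 for C9. Inducing more cells can make up that gap, provided the strain survives. This design works in Chlamydia, but she must verify it in her organism.

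**3. How should she check it and make the library?**

First, she should passage transformants under selection for at least 35 generations beside empty vector and both single-component controls. If only the full construct declines, she should reduce translation or use Q131R-only or wild-type enzyme.

Next, she should try each inducer alone and both together, since theophylline may not raise expression. She can then expand, induce, and sequence induced and uninduced samples. She should count unique transposon-chromosome junctions, because retained plasmid can dominate the reads. Comparing independent transformants helps distinguish recurring hotspots from clones that arose early. Finally, she should pool independent inductions until unique sites plateau at adequate sequencing depth.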